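Any normalised result can move because its reference moved. Our array users infer splicing by subtracting a gene's expression change from each exon's change. If the software exaggerates the gene's change, ordinary exons look skipped in rising genes and included in falling ones.

Our blotting users divide phosphorylated GSK3β by the total amount of that kinase. The inhibitor CHIR99021 can lower the total, for unknown reasons, raising the ratio without any extra phosphorylated protein. Both groups risk crediting the target with the reference's behaviour.

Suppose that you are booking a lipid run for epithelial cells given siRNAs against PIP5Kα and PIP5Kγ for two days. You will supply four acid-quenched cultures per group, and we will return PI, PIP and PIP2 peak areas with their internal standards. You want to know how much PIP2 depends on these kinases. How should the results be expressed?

We usually divide by PI, but here it comes from cells whose lipid metabolism you have altered, and a shrinking divisor inflates everything above it. In at least one line, this knockdown lowers PI without appreciably harming viability. As with the blot, ratios then read high: depleted PIP2 can look maintained, and unchanged PIP seems to accumulate. Unlike the array problem, this cannot be cured with different software.

Please seed both groups identically and send cell counts. We will compare PI against its internal standard alone before anyone infers compensation. If it shifts, we will report each lipid against its standard and independently measured input. Protein and other phospholipids may be too noisy to resolve a 20% change, so be prepared for an undetermined result. The next submission should then be a 30-minute pan-PIP5K inhibitor titration, with PI rechecked.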